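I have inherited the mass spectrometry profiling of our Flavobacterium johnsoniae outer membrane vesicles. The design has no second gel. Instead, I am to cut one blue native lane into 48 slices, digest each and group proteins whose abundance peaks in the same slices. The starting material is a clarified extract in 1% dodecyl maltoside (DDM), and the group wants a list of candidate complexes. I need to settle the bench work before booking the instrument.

I should wash the extract on a 100 kDa ultrafilter before it reaches the gel. Working cold, I will bring 150 µl to 1.5 ml with native sample buffer containing 0.5% DDM. I will then return it to 150 µl in a regenerated cellulose unit, starting at 3,000 × g and mixing between short spins. A tighter membrane would accumulate DDM micelles, which are around 70 kDa. After another protein assay, I will add Coomassie G-250 to about 0.125% and load immediately.

My slices can only report the separation that the gel achieves. Vesicle extracts loaded directly can smear, perhaps because solubilised lipid remains after clarification. A complex spread over many slices would give broad profiles that overlap with unrelated proteins, however good the spectrometer is.

The lipid explanation is unproven, and the benefit rests on limited qualitative evidence. Before committing instrument time, I will stain lanes with equal protein washed zero, one and two times, using 0.1% DDM for the second wash. I will take the mildest treatment that resolves well and check the filtrate for lost proteins.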